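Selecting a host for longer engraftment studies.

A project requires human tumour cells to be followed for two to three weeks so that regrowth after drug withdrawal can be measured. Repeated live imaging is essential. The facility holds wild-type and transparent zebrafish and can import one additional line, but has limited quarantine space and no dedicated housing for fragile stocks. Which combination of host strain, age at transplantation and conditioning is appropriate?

The dependable choice is casper prkdc/il2rga double mutants, transplanted as adults of at least two months, without immunosuppressive conditioning. They are transparent, lack T, B and NK cells, and support human grafts for four weeks or more after gradual acclimation to 37 °C.

They are fragile, however, so import them only if isolated, heated tanks with clean water and antibiotic cover can be arranged. Otherwise:

- Run the study at a facility already keeping them, which is the best fallback.
- Pilot the existing transparent fish at about 30 days old and 34 °C, with continuous dexamethasone (around 10 µg/ml) from two days before grafting. Expect losses and possible drug interactions.

Unconditioned larvae and singly irradiated adults risk rejection during the regrowth window. Larval yolk grafts can decline within the first week, before adaptive immunity matures, although this varies between cell lines and labs. Whichever host you use, confirm by repeated imaging that untreated grafts last three weeks before testing withdrawal.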